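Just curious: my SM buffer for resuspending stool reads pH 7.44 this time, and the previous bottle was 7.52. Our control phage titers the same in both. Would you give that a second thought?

No, I wouldn't. A difference of 0.08 is within the normal variation from meter calibration and temperature. Tris shifts by about 0.03 pH units per degree Celsius, so a room three degrees warmer would account for all of it.

Both readings are comfortable for phages, and your matching control titers back that up. Go ahead and use the new bottle.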